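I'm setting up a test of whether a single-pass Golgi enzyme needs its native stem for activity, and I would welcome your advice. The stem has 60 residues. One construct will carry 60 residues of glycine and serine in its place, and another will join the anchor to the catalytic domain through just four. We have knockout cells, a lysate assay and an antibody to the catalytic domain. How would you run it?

If both constructs came out weak, you could wrongly declare the sequence necessary, having skipped the length that works. Overexpressed human FUT8 sets exactly this trap. Its activity per amount of enzyme drops by about half with a full-count glycine-serine linker and almost vanishes with a minimal one, yet is normal at about half the count.

That pattern is not established for your enzyme, so add a 30-residue linker as an opening trial. Put all three replacements, wild type and empty vector into the knockout cells in three independent transfections. Assay the lysates and normalize to everything your antibody detects of the enzyme, both intact and clipped.

If the 60-residue construct is close to wild type, it will do. If it lags and the 30 clearly beats it, use the 30, since part of the loss comes from linker choice. If all lag, test additional lengths, another spacer or partial deletions. Treat one reproducible full rescue as your answer that activity in this system can do without the native stem sequence.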